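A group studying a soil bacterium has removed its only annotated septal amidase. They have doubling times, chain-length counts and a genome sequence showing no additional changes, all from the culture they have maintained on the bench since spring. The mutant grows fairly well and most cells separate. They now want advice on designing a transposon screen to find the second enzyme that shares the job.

Compare newly made mutants with their passaged descendants before committing to the screen. The reason follows from how the measurements arose.

The observed defect equals the initial defect minus whatever was recovered during culture. Inferring redundancy from mildness assumes that recovery was negligible. Yet amidase mutants can regain much of their growth and separation in around five passages, with sequencing revealing no suppressor. A clean genome therefore cannot set the recovery term to zero. Nor can a correction factor supply it, since the evidence is qualitative and confined to one species.

Recovery must consequently be measured. Rebuild several independent deletions, retain the feeblest colonies, and freeze and score them immediately. Passage them alongside the parent as often as the bench culture, with five passages as the minimum. Then compare barely regrown early and late stocks for plate growth, texture and the full range of chain lengths.

If both are mild, redundancy remains plausible, although inducible depletion would help exclude adaptation within the first colony. If only descendants are mild, report both states. Screening the bench strain would then identify what adapted cells need.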